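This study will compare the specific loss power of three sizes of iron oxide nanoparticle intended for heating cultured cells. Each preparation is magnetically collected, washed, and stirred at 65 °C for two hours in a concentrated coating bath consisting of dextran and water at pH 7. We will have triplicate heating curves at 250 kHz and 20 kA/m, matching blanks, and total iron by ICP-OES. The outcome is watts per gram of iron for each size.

We will normalize heating power to total iron. That choice requires nearly all the assayed iron to reside in magnetic cores. It fails when warm, concentrated citric acid etches particles into soluble complexes and ultrasmall fragments, which add to the assay while contributing almost no heat. Such fluids need a magnetic mass derived from their spontaneous moment. Our coating step is also warm, but it exposes washed particles only to neutral dextran and water. With no acid etching step, additional magnetometry is unnecessary for this purpose.

For each run, we will fit the initial temperature slope, subtract the blank slope, and account for heat loss. Multiplying by the sample's heat capacity gives the power, P. Specific loss power will be P/(total iron concentration × heated volume), with the iron mass in grams.

We will report the mean for each size, with an uncertainty that combines replicate scatter and assay error. Every value will be labeled as per gram of total iron and accompanied by the field amplitude and frequency.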